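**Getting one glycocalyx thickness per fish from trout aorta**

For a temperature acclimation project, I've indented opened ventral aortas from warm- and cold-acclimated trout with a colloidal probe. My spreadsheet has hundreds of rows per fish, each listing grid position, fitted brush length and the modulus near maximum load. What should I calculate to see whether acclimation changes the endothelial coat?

**Best answer**

Calculate coverage and thickness separately. Excised endothelium can have bare areas, whose stiffening with depth gets misread as a short brush over a stiff cell. Including those rows drags down even the median, so less coverage looks like less thickness.

Cluster log length against log modulus with a two-component Gaussian mixture. For each fish, report the share of rows in the long, soft, covered cluster, and log-average only their lengths.

Evidence is sparse and comes from mice. Because the algorithm always finds two groups, verify that yours form spatial patches rather than speckle.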